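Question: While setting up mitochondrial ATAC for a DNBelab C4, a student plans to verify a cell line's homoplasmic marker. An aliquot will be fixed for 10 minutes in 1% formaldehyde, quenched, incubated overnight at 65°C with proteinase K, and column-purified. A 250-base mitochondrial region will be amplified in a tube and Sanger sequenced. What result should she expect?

Model answer: Amplification follows a treatment that links protein to DNA, and such attachments can impede a polymerase. This is the proposed reason why formaldehyde-fixed cells yield much less mtDNA in C4 droplets than methanol-fixed cells do.

For that to happen, the links must still be there when copying begins. Overnight heat and protease reverse the crosslinks and digest the protein, as in routine chromatin immunoprecipitation. This aliquot also never enters a droplet, so the reaction is ordinary PCR on purified DNA.

She should proceed as planned, and expect a clear 250-base product with a single peak for the marker allele if the line is correct.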